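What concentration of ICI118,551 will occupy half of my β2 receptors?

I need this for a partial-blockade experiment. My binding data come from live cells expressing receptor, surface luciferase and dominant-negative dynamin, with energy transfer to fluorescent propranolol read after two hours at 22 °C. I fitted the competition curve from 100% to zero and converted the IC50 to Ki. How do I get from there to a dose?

Without competing ligand, half occupancy occurs at a free concentration equal to Ki, but remeasure yours first. At room temperature, low ICI118,551 concentrations raise this signal despite the dynamin block, possibly by increasing surface receptor numbers. Fixing the top at 100% hides that rise, so inspect your original points.

Repeat the two-hour incubation on ice and read promptly. Fit the curve if it falls monotonically, then use Ki = IC50/(1 + [tracer]/Kd) with a cold Kd. Affinity can shift with temperature, so verify the dose under your blockade conditions.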